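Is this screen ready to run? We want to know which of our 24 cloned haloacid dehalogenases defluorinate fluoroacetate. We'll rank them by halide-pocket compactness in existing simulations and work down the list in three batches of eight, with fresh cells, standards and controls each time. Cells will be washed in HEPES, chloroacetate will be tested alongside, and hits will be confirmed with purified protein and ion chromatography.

Best answer: Ranking on a single structural feature catches my eye, because a weak predictor loses good candidates whenever it decides who gets tested. Pocket compactness is such a predictor. Like phylogeny, it fails to separate defluorinators in this family, where specificity depends partly on the C-terminus and other residues outside the active site. Someone choosing only eight would have better, if still limited, support from a classifier trained on full-length sequences of assayed enzymes.

But three batches of eight covers all 24. An active enzyme may well land at the bottom of your list, and it will get the same assay with the same controls. Shuffling the order would leave you with the same set of hits.

Run it as written, in the order you have, and report the measured activities.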